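A drug-controlled knockdown is meant to reveal what a malaria parasite's transport protein does: withdraw the drug, deplete the protein and compare. But parasites kept on the drug can already transport poorly, possibly because expression is incompletely restored, so the protein looks unimportant.

Likewise, buffer alone can burst washed red blood cells, while added protein probably shields them. Subtracting the buffer reading can then erase a test protein's real ability to burst cells. Both references already show some of the effect being sought.

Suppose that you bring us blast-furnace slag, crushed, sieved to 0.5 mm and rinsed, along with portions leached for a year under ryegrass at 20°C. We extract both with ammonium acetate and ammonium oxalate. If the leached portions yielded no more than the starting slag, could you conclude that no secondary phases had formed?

You could not, because your zero may carry a signal of its own. Like the buffer wells, the starting slag may have a background that the test samples partly lack. Fresh fractures and clinging fines probably dissolve in our reagents, and leaching removes them, so their loss could conceal new precipitates.

Crushed silicate rock, especially basalt, can yield more to both extractants before weathering than after 20 months, despite wet sieving and rinsing. For slag this is a suspicion, which a fall in yield from briefly leached portions would support.

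Unmodified parasites provide a sound reference, but here the unreacted material is the doubtful one. We therefore report initial and final extractable pools side by side, calling their difference a net change in extractability. To estimate the ryegrass effect, send us replicated unplanted columns leached for the same year.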